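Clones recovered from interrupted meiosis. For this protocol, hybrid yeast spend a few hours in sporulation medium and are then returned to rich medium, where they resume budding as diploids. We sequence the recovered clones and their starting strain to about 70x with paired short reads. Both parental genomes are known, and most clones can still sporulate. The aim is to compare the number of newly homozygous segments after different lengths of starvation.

Most people would first tally every pair or trio of homozygous SNPs, since meiosis is expected to leave small conversions. However, these clones are genotyped as diploids, and adjacent sites can be miscalled together through shared reads. Unique mapping and indel realignment do not eliminate this.

1. Keep markers that are heterozygous in the starting strain and callable in all clones, so that time points are comparable.
2. Provisionally accept runs of ten or more SNPs from one parent, before merging. Smaller runs are the likeliest artifacts.
3. Inspect depth to exclude deletions. Normal coverage alone cannot prove homozygosity.
4. Let several clones finish sporulation, and sequence four sister spores from each. Their simpler haploid genotypes show 4:0 for a real segment, and 2:2 or occasionally 3:1 for a false one.
5. Calculate contradicted segments divided by tested segments at each SNP count. Adopt the lowest cutoff at and above which none fail, because the evidence for ten itself is narrow.
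6. Compare time points using that cutoff, listing confirmed shorter segments separately. The totals are conservative because some real conversions fall below it.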